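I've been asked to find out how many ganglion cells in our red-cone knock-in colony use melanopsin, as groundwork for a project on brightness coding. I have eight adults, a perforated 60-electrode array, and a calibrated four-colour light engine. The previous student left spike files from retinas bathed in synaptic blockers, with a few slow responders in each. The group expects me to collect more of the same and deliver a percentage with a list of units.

More of the same would probably give me an M1 list. Other types have smaller currents, which may only adjust firing that synapses already drive. I'd expect roughly 2% of units from blockade, where anatomy suggests about 5%.

The key decision is to add a spectral classifier and accept either result. I mustn't use it to vet the blockade hits, since most would fail, perhaps through continuous firing or depolarization block.

First I'll build two mixtures with equal excitation of each cone opsin and different excitation of melanopsin. Rods needn't be matched, provided the weaker mixture transiently saturates them too.

Each preparation gets 90 minutes of dark adaptation. With no drugs present, I'll interleave the mixtures, ten times each, using 10 s of light and 80 s of dark. My windows will be the opening 0.5 s, the closing 5 s, and the 10 s afterwards. A hit means more spikes for the high mixture in either later window (t-test, p < 0.0025) with no equivalent excess in the first. If onsets differ across the array, I'll revisit calibration and brightness.

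Next come 80 µM DNQX and 130 µM DL-AP4. Once 500 ms flash responses have gone, I'll present ten 10 s steps at 460 nm, spaced by 90 s, at about 15.7 log melanopsin-effective photons/cm²/s. I'll move a 10 s window from onset to 15 s past offset and require its peak to beat the preceding 10 s baseline at p < 0.0025.

My list will read "probably M1-enriched" for blockade hits, "putative non-M1" for spectral-only hits, and "no input detected" otherwise. Those labels lack anatomical confirmation, and spectral hits aren't proven photoreceptors.

This hasn't held uniformly across labs, so I'll put melanopsin knockouts through the whole sequence. Perhaps a third of my hits could be spurious. If the project needs purity more than coverage, I'll tighten thresholds against that control.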